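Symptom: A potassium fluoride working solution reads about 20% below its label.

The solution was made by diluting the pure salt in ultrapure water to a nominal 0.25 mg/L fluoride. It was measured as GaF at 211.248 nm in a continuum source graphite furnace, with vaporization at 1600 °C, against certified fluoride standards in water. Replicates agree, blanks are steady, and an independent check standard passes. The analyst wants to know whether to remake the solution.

Action: Accept the reading and remake the solution.

A low result at 1600 °C can come from the furnace program when the sample carries calcium. At that heat, calcium probably atomizes and takes up fluorine as CaF, a loss that aqueous standards do not share. Such samples should be vaporized just above the GaF signal maximum, usually near 1300 °C, which also limits the positive bias from phosphate.

This bottle holds only potassium fluoride and ultrapure water. There is no calcium to compete and no phosphate to overlap the line, so sample and standards respond alike. The passing check standard supports the calibration. Keep the present program and proceed as usual.

1. Review the weighing and dilution records, including the conversion from mass of salt to mass of fluoride.
2. Check whether the salt was dry. Potassium fluoride absorbs moisture readily, and damp salt gives a weak solution.
3. Prepare a fresh solution from dried salt in plastic labware.
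4. Measure it against the same standards, with a blank and the check standard.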